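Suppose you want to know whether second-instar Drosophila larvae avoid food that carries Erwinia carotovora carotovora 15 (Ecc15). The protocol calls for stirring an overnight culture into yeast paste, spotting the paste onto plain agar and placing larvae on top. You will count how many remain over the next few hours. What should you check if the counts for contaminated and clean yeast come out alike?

**Check the plate first.** Second-instar w1118 larvae stay on yeast containing stationary-phase Ecc15 when it sits on plain agar or agarose, yet quickly abandon the same mixture on LB or apple agar. The bacteria probably need the plate's nutrients to make a repellent cue.

**Check that the cells are alive.** Heat-killed Ecc15 causes no escape.

**Run a comparison.** Resuspend pelleted cells in PBS at OD600 200 and mix 100 µL into 0.5 g of yeast, for a nominal OD600 of 40. Put 100 µL patches of this mixture and of clean yeast on both LB and plain plates. Wait 30 minutes at room temperature, add larvae and score for 2.5 hours. On LB, expect over 80% to leave the contaminated patch.

**Act on the outcome,** provided larvae stay on clean yeast:

- If they stay on contaminated food on both plates, verify the dose and run a fresh Ecc15 positive control on LB before reporting no rapid escape.
- If they leave equally on both, keep your arena.
- If they leave only on LB, move the assay to nutrient plates.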